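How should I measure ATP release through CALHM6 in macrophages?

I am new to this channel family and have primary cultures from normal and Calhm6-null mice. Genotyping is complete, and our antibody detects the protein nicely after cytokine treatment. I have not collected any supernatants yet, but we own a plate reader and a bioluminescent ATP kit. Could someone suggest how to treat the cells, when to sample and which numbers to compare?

Sample after three hours of stimulation in regular culture medium, with its calcium left in. You may come across the quick EDTA treatment used for CALHM1, but it invites a false negative here. CALHM6 does not detectably respond, most likely because it is largely intracellular until recruited. Your blot cannot tell you whether any is at the surface.

Put about 150,000 resting cells in each well of a 48-well plate. Add poly(I:C) to 50 µg/ml, LPS to 100 ng/ml and ARL 67156 to 1 mM, all at once. Release is slow, so that last ingredient must be there throughout to limit ATP degradation. Include inhibitor-only wells for both genotypes, keep everything at 37°C and do not replace the medium.

Run your kit on the supernatants, using nanomolar standards diluted in that medium. Subtract each genotype's inhibitor-only value from its stimulated value, then subtract the null response from the normal response.

Expect a small signal, and check LDH and spiked ATP recovery. These conditions have not been shown to be optimal, so a time course is worthwhile.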